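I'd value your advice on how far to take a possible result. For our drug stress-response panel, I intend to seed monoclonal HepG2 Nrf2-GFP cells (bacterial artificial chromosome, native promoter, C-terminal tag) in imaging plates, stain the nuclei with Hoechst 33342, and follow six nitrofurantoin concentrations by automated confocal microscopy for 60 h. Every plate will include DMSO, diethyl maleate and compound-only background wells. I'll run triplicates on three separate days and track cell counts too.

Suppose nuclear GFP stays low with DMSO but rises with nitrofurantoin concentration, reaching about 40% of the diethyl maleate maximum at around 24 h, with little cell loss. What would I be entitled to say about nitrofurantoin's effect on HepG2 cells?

I'd begin with what the reporter measures. Nrf2 is normally degraded rapidly through Keap1, so a rise in nuclear fusion protein under its native promoter indicates Nrf2 accumulation, most likely through stabilisation. That fits nitrofurantoin, whose nitro group can undergo redox cycling and form reactive metabolites.

Could the yellow drug supply the signal itself? It absorbs mainly in the near ultraviolet and violet, with little absorption at 488 nm. It would have to produce a slowly developing nuclear signal while escaping your compound-only wells, which I find unlikely.

I also wonder about Hoechst imaging, since violet light can stress stained cells and excite nitrofurantoin. The low DMSO signal argues against imaging stress alone. A drug–light interaction isn't strictly excluded, but brief, intermittent scans would have to outweigh continuous metabolism of a drug that is already redox-active in the dark. With ordinary exposures and little cell loss, I'd expect that contribution to be minor.

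I would say that nitrofurantoin causes concentration-dependent nuclear accumulation of Nrf2-GFP in this HepG2 line, consistent with activation of the oxidative or electrophilic stress response, reaching about 40% of the diethyl maleate maximum at around 24 hours without marked cell loss. That percentage compares reporter responses and does not quantify oxidative damage. Claiming downstream antioxidant gene induction would need a target such as SRXN1 or NQO1, and the result alone establishes neither the initiating chemistry nor liver injury.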